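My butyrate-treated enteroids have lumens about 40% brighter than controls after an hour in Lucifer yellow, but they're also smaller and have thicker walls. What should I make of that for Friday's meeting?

I'd present it as a change in morphology with a possible transport or permeability effect, because size alone could explain 40%. A smaller lumen has more surface per volume, so at identical permeability, one with about 70% of the control radius brightens roughly 40% faster.

Before Friday, I'd do these with your existing images:

1. Plot the lumen to bath intensity ratio against lumen radius for both groups. If they fall on one curve, geometry is the likely explanation. If treated ones are brighter at matched size, it could be leak or pumping. Ratios clearly above one point to pumping.

2. Redraw regions well inside the lumen on an equatorial slice, since small lumens pick up more stray light from the wall and bath.

3. If you have time courses, multiply the early slope of that ratio by radius over three, which estimates permeability for a sphere, provided entry is passive.

Butyrate suppresses stem cell proliferation and can promote differentiation at low millimolar doses, which fits small, thick-walled enteroids. Differentiated basal-out enteroids can pump Lucifer yellow into intact lumens, probably through the apical transporter BCRP, so brighter could mean more mature. Higher doses can kill cells, so look for debris too.

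For the meeting, show representative images and the size plot, and say that lumens are brighter but a barrier defect isn't established. Propose a 0.5, 1 and 5 mM series with a viability stain, or TEER on monolayers if the sizes barely overlap. Not all cultures pump the dye, so check by loading with and without the BCRP inhibitor Ko143. Then wash and follow retention, since intact lumens should hold their dye until you add EDTA.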